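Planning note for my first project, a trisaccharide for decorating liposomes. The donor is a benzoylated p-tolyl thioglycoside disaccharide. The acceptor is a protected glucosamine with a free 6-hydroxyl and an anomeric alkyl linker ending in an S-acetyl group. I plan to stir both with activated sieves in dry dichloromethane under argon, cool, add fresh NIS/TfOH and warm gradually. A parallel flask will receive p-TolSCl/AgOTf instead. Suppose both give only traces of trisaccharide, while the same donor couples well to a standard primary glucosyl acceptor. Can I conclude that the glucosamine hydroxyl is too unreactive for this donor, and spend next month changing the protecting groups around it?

The good coupling with the glucosyl acceptor tells me that my donor can be activated and that my reagents and drying are adequate. Benzoylation makes the donor sluggish, but evidently not too sluggish for a primary alcohol. A glucosamine 6-hydroxyl is also primary and usually couples well, although an acetamide, if that is my nitrogen protection, can interfere. So I need to ask what else changes when I swap acceptors.

I also add a second sulfur compound to the flask. NIS/TfOH activates the donor by delivering an electrophile to sulfur, and my linker carries a thioacetate. A thioester is less nucleophilic than a thioether and can survive some glycosylations, but here it competes with a disarmed donor while the mixture warms. Attack on it could consume promoter and cleave the S-acetyl bond, giving disulfides or other oxidised products, with the released acetyl group possibly capping my hydroxyl. Any trisaccharide that did form would carry the same linker and could be lost in the same way. I might even be making the glycosidic bond and missing the product because its mass and mobility have changed.

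The parallel flask does not exclude this. p-TolSCl/AgOTf also generates a strong sulfur-seeking electrophile, which could convert the linker into a mixed tolyl disulfide. Both failures could therefore have one cause, and my standard acceptor never tests it. I don't know that the linker is responsible, but changing the ring protecting groups would leave that problem untouched.

I can't conclude that the hydroxyl is too unreactive, and I would risk wasting the month. I'll first repeat the successful glucosyl coupling with one equivalent of a simple alkyl thioacetate added, and examine the failed crude mixtures by LC-MS for intact acceptor and linker-modified products. If the sulfur is implicated, I'll install it after glycosylation. Only if the spiked coupling works and my acceptor survives intact will I turn to its protecting groups.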